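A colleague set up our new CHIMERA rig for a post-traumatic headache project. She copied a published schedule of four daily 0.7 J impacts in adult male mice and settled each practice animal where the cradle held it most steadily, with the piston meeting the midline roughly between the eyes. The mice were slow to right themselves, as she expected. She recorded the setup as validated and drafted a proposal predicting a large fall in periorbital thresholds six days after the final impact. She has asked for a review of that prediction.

The prediction is probably much too large, because the contact point is several millimeters ahead of bregma. With this schedule, impacts over bregma should give a clear threshold drop, whereas impacts about 5 mm forward should leave thresholds close to sham. Landing nearer the tested skin does not ensure greater sensitivity.

Her righting check cannot tell these outcomes apart. It reflects loss of consciousness, which is similar at both positions and can occur without measurable trigeminal sensitization. I recommend the following revisions, of which the first matters most.

1. Reposition the head so that the piston is centered over bregma. Use external landmarks to reproduce the position, and ink the piston to see where it actually strikes.
2. Take the expected effect only from work with a matching impact site. For the present position, the proposal should predict little or no drop on day six.
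3. Run a pilot with sham, bregma and the present position, using 0.7 J for both injured groups. Fit threshold = sham mean + site effect. Report bregma minus forward with a confidence interval, since one significant and one nonsignificant comparison with sham would not establish that the sites differ. Size the main experiment for the site selected.
4. Score grimace around day five and measure trigeminal ganglion Egr1 around day seven. Raised brain Gfap, Aif1 or Cd68 would be insufficient, because forward hits can also provoke a glial response.
5. If a later cohort rights slowly but has normal thresholds, inspect placement before increasing energy or doubting the assay. Use a bregma group as the positive control.

The evidence for this site dependence is narrow, so her pilot is a real test of it. No exact boundary is known, and forward impacts might still cause spontaneous pain, small threshold shifts or changes on other days. She should retest if she changes sex, energy or device.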